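Poorly soluble or self-associating substances can deliver less when more is supplied. A slowly disintegrating gel film carrying nanoparticles of a poorly soluble drug may release a smaller mass when loaded more heavily. The drug probably dissolves faster than it can escape, and precipitates inside the gel. Only a lightly loaded film reveals that loading is the trouble.

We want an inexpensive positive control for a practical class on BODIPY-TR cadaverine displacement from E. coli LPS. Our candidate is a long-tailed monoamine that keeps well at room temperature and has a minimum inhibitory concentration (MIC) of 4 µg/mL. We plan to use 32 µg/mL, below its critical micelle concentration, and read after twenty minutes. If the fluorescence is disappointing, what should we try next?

Again a material prone to clustering is supplied generously, and the excess may work against the response.

| Film | Displacement assay |
|---|---|
| Heavy drug loading | Amine at eight times its MIC |
| Probable precipitation in the gel | Probable self-quenching of probe in amine–LPS micelles |
| Little drug released | Little light emitted |

Adding more could therefore dim the wells further, and lose us a usable control.

A film can be rescued by changing its gel, but here the LPS must stay, so change the dose. Limited evidence shows that singly charged amphiphiles can displace plenty of probe at a quarter of the MIC, and lose signal from about twice the MIC, even below their own critical micelle concentration. An LPS-free control can look normal throughout. Try 0.5, 1, 2 and 4 µg/mL beside the original dose, and give the class a bright concentration on the rising side.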